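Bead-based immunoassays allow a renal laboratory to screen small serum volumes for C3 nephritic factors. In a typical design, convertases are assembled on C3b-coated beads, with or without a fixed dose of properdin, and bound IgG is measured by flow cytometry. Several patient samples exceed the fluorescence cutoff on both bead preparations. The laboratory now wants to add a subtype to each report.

Assign the subtype from convertase stabilization with and without properdin, and use bead fluorescence only as support. An antibody whose activity is suppressed by serum properdin can retain enough binding to pass a cutoff, whichever instrument reads it.

Mix patient and normal serum equally, assemble convertases on rabbit erythrocytes under C5 blockade, and then develop lysis. Run time courses with and without a properdin inhibitor. Once controls reach background in each condition, divide mean lysis by that of the matching normal pool. A ratio is positive above that condition's healthy donor mean plus three standard deviations.

Activity in both conditions indicates a properdin-independent antibody. Activity only with properdin indicates a dependent one, and activity only without it indicates an inhibited one. Confirm by comparing the strength of purified immunoglobulin in normal and properdin-depleted serum.

On the beads, titrate properdin from zero to beyond 4 µg/mL, subtract C3b-only fluorescence, and normalize to zero properdin. Independent antibodies also lose signal, so compare half-maximal inhibitory concentrations with functionally typed references. No validated threshold exists.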